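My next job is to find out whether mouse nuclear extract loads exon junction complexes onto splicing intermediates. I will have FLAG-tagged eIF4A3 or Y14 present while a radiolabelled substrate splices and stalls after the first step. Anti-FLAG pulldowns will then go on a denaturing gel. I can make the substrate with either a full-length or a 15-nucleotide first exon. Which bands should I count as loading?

In human extracts, mild buffer lets eIF4A3 retrieve stalled RNA even when the exon is too short to carry a complex. Using 1% Empigen BB throughout binding and washing abolishes this, yet deposited complexes survive uncrosslinked, with either bait. I expect mouse extract to behave alike, and will check both substrates in both buffers. I would reconsider if the short RNA persisted in Empigen, or if Y14 recovered the long RNA only in mild buffer. Barring that, I will omit UV and count only Empigen-resistant bands that need the full exon.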